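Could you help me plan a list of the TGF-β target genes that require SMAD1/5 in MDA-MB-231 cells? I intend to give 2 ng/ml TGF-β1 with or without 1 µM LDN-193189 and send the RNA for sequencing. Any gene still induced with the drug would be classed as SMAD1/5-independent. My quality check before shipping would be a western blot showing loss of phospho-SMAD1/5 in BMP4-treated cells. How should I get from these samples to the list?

Before collecting any RNA, add 0.25 µM SB-431542 to your 1 µM LDN-193189 condition. In your line, this pairing eliminates detectable TGF-β-induced phospho-SMAD1/5 while keeping most phospho-SMAD2. Don't go high, as 10 µM SB-431542 shuts down both.

LDN-193189 by itself would pass your BMP4 check and still leave some TGF-β-driven SMAD1/5 phosphorylation, so genes sustained by that remainder could be misfiled as independent. With both drugs, expect ID1 and ID3 induction to drop steeply and JUNB induction to continue. Build your list by comparing TGF-β induction under the two drugs with induction under vehicle.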